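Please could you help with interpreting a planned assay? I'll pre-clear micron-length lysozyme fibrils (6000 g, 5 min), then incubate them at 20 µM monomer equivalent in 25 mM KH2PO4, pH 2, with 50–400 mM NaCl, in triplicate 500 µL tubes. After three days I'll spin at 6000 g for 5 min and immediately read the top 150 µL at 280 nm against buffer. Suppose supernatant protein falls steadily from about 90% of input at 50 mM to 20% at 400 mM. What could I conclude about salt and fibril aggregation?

Supernatant absorbance reports protein that escapes sedimentation, so the first question is whether the spin could remove fibrils without prior aggregation. An individual fibril, at roughly 100 S or less, travels only about 0.2 mm in five minutes at 6000 g, too little to clear the sampled layer or concentrate the bulk suspension into clumps. The stock has also survived an identical spin, and this salt range barely changes buoyancy or viscosity. Without aggregation, readings should stay near input throughout, as they do at 50 mM.

Salt could also promote adsorption to the tubes. However, each contains about 140 µg of lysozyme, and the extra loss is about 100 µg, whereas the walls would hold roughly a few micrograms. Light scattering can distort readings at 280 nm, but suspended clusters would raise them, tending to understate the loss.

The result would therefore support the conclusion that NaCl progressively promotes association of the fibrils into sedimentable clusters, with the pelletable fraction rising from about 10% to 80% after three days. This is consistent with chloride screening or binding the strongly positive fibrils at pH 2. It would not establish cluster structure, reversibility or whether equilibrium had been reached.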